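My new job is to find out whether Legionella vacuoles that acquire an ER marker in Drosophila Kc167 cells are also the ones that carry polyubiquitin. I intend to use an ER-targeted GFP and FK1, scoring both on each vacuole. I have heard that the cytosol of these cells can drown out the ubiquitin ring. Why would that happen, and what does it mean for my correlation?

I can't give a cause, because none has been established. Plentiful cytosolic polyubiquitin might do it, but so might staining or imaging conditions. The claim comes from one lab, without supporting data. That lab said the same of U937 cells, where others see rings perfectly well, so labs differ and Kc167 is unsettled.

I still have to check, since any hidden coat on an ER-positive vacuole would enter my table as "ER only" and distort the association.

I'll infect for 90 minutes with wild type and translocation-defective dotA, stain intact cells, and add a secondary-only coverslip, keeping exposures equal and unsaturated. I need distinct wild-type rings and virtually none on dotA. A glowing secondary-only sample sends me back to blocking or imaging. Dim cells without rings point to the antibody, permeabilization or infection.

If FK1 background itself swamps the wild-type sample, I'll try vacuoles from postnuclear supernatants of both infections, checking that the GFP survives the handling. I'll book the intact pilot first and collect paired scores only from a preparation that separates the strains.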